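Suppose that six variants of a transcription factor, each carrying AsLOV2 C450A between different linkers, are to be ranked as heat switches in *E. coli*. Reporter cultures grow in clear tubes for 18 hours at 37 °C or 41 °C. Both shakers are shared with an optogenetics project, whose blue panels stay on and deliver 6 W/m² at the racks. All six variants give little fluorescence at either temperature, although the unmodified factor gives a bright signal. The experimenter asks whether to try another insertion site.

The site cannot be judged until the cultures have been grown in darkness. Dim tubes suggest a broken protein, but a working switch could look exactly the same in these shakers. Although C450A cannot make the normal photoadduct, a night of blue illumination can still turn its host protein off. Light then suppresses the 37 °C signal and leaves little for heat to remove.

Multiplying 6 W/m² by 64,800 seconds shows that these tubes received nearly 390 kJ/m². At that exposure, a reasonable first guess is that nine tenths or more of the output will be lost, and shaking offers no assurance against it.

Repeat the experiment with foil-covered, vented tubes at both temperatures, and leave an extra set uncovered at 37 °C. Confirm the liquid temperatures, and include the unmodified factor and a strain lacking it. Normalize fluorescence to culture density, then rank the variants by the ratio of the covered 37 °C value to the covered 41 °C value. Sensitivity to light is poorly mapped across constructs, but recovery under foil would identify the panels as the cause. The tubes may be unwrapped briefly for reading.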